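Respiratory syncytial virus antigen is supposed to show antibodies a surface protein in its original shape. After a few days in the refrigerator, though, most of that protein can have rearranged by itself. Knowing what went into cold storage does not tell you what will come out.

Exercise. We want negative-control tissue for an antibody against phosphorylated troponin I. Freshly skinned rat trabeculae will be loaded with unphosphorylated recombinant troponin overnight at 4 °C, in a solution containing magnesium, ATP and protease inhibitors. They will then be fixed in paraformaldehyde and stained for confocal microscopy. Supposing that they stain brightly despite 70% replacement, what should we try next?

Solution. This control also sits unstabilised in the cold before anyone examines it. The recombinant protein stands where the fresh antigen did, with phosphorylation as the change that overtakes it. Such trabeculae can hold about 0.9 mol phosphate per mol troponin I. Some belongs to residual native protein, and the rest is probably added by retained kinases. Bright staining could therefore lead us to reject a perfectly specific antibody, and longer exchange might only give the kinases more time.

The antigen's rearrangement is permanent and must be prevented, whereas phosphate can be taken off at the end. Try lambda phosphatase after exchange. Give three rigor washes to remove ATP, and three more with 1 mM MnCl₂ and no EGTA, which would bind the manganese. Incubate with 3,000 units/mL for one hour at room temperature, then rinse and fix immediately. Blot an unfixed companion on a Phos-tag gel, and require less than 0.1 mol/mol before judging the antibody.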